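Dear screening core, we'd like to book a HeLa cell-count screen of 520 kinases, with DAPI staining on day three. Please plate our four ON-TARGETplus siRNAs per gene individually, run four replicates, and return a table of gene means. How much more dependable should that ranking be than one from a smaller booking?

Your request collapses sixteen measurements into each result, but contains only four distinct reagents. Repetition shrinks random scatter and leaves each reagent's built-in bias untouched, so the benefit soon levels off.

With siRNAs, off-target bias is usually the larger error. Your 8,320 wells would give tight replicate agreement, inviting more trust than the ranking deserves, and might be hardly more dependable than 1,040.

That smaller figure comes from pooling each gene's four siRNAs, which can match their separate average for reproducibility, probably by diluting off-target effects. As other labs report mixed outcomes, please let us first compare both formats on a subset, equally replicated, against another vendor's averaged siRNAs. Unless singles plainly come out ahead, book two independent runs of equal pools at 20 nM total, and reserve further wells for unrelated sequences targeting your top kinases.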